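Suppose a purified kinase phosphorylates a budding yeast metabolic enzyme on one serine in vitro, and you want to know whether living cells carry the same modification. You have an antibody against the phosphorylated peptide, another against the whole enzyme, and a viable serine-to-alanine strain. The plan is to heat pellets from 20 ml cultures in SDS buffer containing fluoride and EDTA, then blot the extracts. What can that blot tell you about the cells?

Start from what a band requires. Roughly,

signal = enzyme amount × fraction phosphorylated × recovery × antibody response,

where recovery is the share of phosphorylated molecules that reach the membrane in recognizable form. A blank implies little phosphorylation only when the other three terms are adequate.

The total-protein antibody checks the first term, and your kinase-treated enzyme checks the last. That leaves recovery, which inhibitors do not guarantee. Yeast Cdc34 phosphoserine 97 is invisible after hot SDS extraction with fluoride and EDTA, for reasons still obscure, yet visible after glass-bead lysis.

To examine recovery at your site, hold the other terms constant. Divide one culture, extract half in hot SDS, and break half with glass beads in cold buffer with inhibitors, leaving that sample unheated. Blot equal protein with both antibodies, including the alanine strain to establish specificity. Should both extracts be blank, add kinase-treated enzyme before lysis to see whether its signal survives.

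Keep hot SDS, which inactivates phosphatases quickly, if its specific band is at least as strong. If only beads yield that band, conclude that cells phosphorylate the site, and adopt bead lysis.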